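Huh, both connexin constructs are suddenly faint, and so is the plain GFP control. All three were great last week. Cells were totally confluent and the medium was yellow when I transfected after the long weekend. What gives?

The overgrown cells are almost certainly the cause. Confluent cells in spent, acidic medium divide slowly, and plasmid gets into the nucleus mostly during division. Since plain GFP dropped too, there's no reason to blame the connexin constructs.

I'd start over rather than wait for this plate to brighten. Split the cells and give them two passages without exceeding about 80% confluence, because they can transfect poorly for a while after starving. Then seed the day before so they're 60 to 80% confluent at transfection, in fresh medium. For HEK293 cells, that's roughly 500,000 per well of a six-well plate. Keep last week's DNA preps and reagent ratio, and look at 24 to 48 hours. One GFP well is enough to tell you they've recovered before you commit to the full experiment.

If GFP is still faint in healthy cultures, try a fresh tube of transfection reagent and fresh serum-free medium for the complexes, side by side with the old ones. If neither helps, test for mycoplasma and thaw an early-passage vial.

You'll still get the cell contacts needed for gap junction plaques, as the cells will fill in by imaging time. Before the next long weekend, split two to three times harder than usual and keep a sparser backup flask.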